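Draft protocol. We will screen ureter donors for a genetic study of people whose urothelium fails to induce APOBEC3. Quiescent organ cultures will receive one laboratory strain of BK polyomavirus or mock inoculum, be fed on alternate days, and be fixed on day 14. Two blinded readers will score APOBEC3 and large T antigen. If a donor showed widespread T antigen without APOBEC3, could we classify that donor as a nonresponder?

Comments. The draft assigns a permanent label from one date. Such a cutoff sorts by speed as well as ability, because those still on their way score the same as those who will never respond. Mouse vaccine screens have this weakness: T cells against a tumour's self-antigen can keep increasing for weeks after the usual antiviral peak, so an early test discards a useful antigen.

Your capable donors could be discarded likewise, filling the nonresponder group with ordinary people. T antigen establishes infection only. Detectable APOBEC3 belongs to the later, cytopathic stage, and heavily infected tissue can be nearly negative at two weeks. Please revise as follows.

1. Fix infected and mock pieces at about day 21.
2. Confirm nuclear inclusions, dissolving nuclei and VP1-positive cells leaving the surface, since donors may progress at different rates.
3. Examine several levels, scoring the virus-negative neighbours of extruding cells separately, because they carry most of the signal.
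4. Record negative donors without extrusion as unclassified. List a candidate nonresponder only when late-stage foci lack APOBEC3 and the positive staining control works.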